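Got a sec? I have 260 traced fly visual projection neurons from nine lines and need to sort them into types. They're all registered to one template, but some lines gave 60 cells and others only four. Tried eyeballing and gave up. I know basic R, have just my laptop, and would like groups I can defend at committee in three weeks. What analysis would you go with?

I'd use NBLAST followed by hierarchical clustering, with the R packages nat and nat.nblast. It compares position and local shape in registered neurons, and 260 cells should take minutes on your laptop.

- Load the tracings, confirm that units are microns, and mirror everything onto one side.
- Convert with dotprops, resampling at 1 µm with k = 5.
- Run nblast_allbyall, then nhclust, which uses Ward's method on normalized, averaged scores.
- Try several cuts and plot each group in 3D. Keep splits with an anatomical difference you can name, such as target glomerulus or lobula layer.

The main trap is retinotopy, since cells of one type tile the optic lobe and can cluster by visual field position. Repeat the analysis on just the central brain arbors, and favour that version if whole cells split by position. If types share a target, separate them by dendritic layer and field size.

Pool all lines and colour by line afterwards. To test stability, recluster a few hundred 80% subsamples and report how often pairs stay together, then repeat with each line capped at about 15 cells. Call groups from the four-cell lines provisional unless they match known types in FlyWire or the hemibrain. Do the same for any group, however large, that comes from one line and differs only in having a smaller arbor, since a driver may occasionally stunt the cells it labels.

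Allow a week each for clustering, validation and figures. Bring the dendrogram, stability heatmap and a gallery of types to committee, with the number of cells and lines behind each.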